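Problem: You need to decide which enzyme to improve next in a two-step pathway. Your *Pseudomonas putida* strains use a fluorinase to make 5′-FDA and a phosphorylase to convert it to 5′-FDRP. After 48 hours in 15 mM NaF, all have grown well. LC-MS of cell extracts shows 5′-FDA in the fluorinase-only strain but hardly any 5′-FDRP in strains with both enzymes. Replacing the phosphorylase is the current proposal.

Likely cause: The phosphorylase may be working, with its product in the discarded medium. Under these conditions 5′-FDRP is mostly extracellular. Its charge only restricts passage through intact membranes, and fluoride can compromise those without slowing growth.

Remedy: Postpone cloning until you have whole-culture totals.

1. Assay saved supernatants with submicromolar calibration. If none remain, repeat the cultures.
2. Measure both metabolites separately in medium, wash, and pellet, since they need not share a location. Spike samples before processing to determine recovery.
3. For each metabolite, add concentration × volume ÷ recovery across fractions from the same culture volume, and divide by dry weight.
4. Choose the enzyme from these totals. Accumulated 5′-FDRP with little remaining 5′-FDA suggests that the phosphorylase keeps pace, so look upstream. Accumulated 5′-FDA with little product anywhere justifies work on the phosphorylase.

Further check: Stain producers and nonproducers with propidium iodide after 24 hours in NaF, equimolar NaCl, or no added salt, normalizing to density. NaF-specific staining indicates fluoride-associated damage. Whether the product leaves by leakage or export is still unresolved.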